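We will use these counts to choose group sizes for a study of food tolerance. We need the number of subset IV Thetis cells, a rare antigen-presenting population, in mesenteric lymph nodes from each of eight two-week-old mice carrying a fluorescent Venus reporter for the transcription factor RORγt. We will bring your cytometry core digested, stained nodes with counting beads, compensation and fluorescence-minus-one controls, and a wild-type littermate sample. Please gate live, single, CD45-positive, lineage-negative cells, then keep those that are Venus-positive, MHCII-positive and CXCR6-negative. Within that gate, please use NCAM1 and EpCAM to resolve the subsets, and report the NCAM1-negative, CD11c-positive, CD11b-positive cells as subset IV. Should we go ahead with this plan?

CD11c, CD11b and MHCII are all shared with conventional dendritic cells, which greatly outnumber Thetis cells, so much depends on the Venus gate. Even slight leakage of autofluorescent myeloid cells could inflate a rare count. However, the wild-type littermate provides the same tissue at the same age without the reporter, and passing it through the full gate shows that background directly. The fluorescence-minus-one controls cover spillover, while singlet gating limits dendritic cells stuck to Venus-positive lymphocytes. Venus also reports current or recent RORγt expression, so it will not permanently label cells as a fate map would.

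Group 3 innate lymphoid cells are the next candidates, since they really do express RORγt and can carry MHCII. They are characteristically CXCR6-positive, though, and the lineage gate removes RORγt-positive T cells. If digestion weakened CXCR6 staining, some might enter the parent gate, but they would still need both CD11c and CD11b to be counted. That makes substantial contamination unlikely.

Within the Thetis population, NCAM1 marks subset I, EpCAM helps resolve the remaining subsets, and CD11b distinguishes subset IV from II and III. The proposed definition therefore matches the intended cells. Two weeks of age is also when these cells are near their peak abundance in mesenteric nodes, which suits a question about early food tolerance.

That leaves the precision of the counts. Beads correct for the fraction of each suspension acquired. They cannot restore cells lost in digestion, but recovered cells are the ordinary readout for such a comparison. If a mouse yielded 100 events, counting error would be about ten percent, and that noise would already be included in the spread among animals used to choose group sizes. Eight mice give an approximate but reasonable pilot estimate of that spread.

I am fairly confident that the markers, age and controls suit the purpose. Yes, go ahead with the plan as written.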